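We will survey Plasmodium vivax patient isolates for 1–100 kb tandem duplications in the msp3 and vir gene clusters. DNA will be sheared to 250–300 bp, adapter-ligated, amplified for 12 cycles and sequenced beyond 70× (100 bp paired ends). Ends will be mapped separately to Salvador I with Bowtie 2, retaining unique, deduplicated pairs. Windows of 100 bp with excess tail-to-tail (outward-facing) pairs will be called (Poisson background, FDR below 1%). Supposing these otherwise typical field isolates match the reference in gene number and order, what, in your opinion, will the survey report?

The signature is sound in principle: a fragment spanning a tandem duplication junction maps with its ends facing outwards. With no duplications present, the survey should be nearly empty, provided other outward-facing pairs are scattered randomly.

Chimeras from ligation or PCR are mostly scattered, and deduplication removes their amplified copies, so the background model should handle them reasonably well. Mismapping is more serious in these particular targets. The msp3 cluster is a tandem array of related genes, and vir genes form large paralogous families. Both are highly variable in field isolates, with recombination and gene conversion shuffling sequence between copies. Even with identical gene number and order, a 100 bp read from one gene may match a neighbouring Salvador I paralogue better than its own. If the forward read is placed in a downstream paralogue while its mate maps correctly, the pair faces outwards across several kilobases, just as it would at a duplication junction.

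The filters will not reliably remove this. Mapping ends separately forgoes the mate's help in placing a read, and a divergent read can have a unique best match in the wrong gene. Many independent fragments covering that sequence will make the same error, so they survive deduplication and, at 70×, can pile up far above a sparse Poisson background. The 1% FDR says nothing about this systematic error.

Candidates would need a matching rise in depth across the whole interval, together with confirmation by long reads or an assembly anchored in unique flanks. Depth and junction PCR alone can also mislead among shuffled paralogues.

I expect the survey to report statistically significant apparent tandem duplications in these clusters, often linking homologous parts of neighbouring genes and sometimes recurring across isolates. Their number can't be predicted from the design, but under your supposition they will all be false.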